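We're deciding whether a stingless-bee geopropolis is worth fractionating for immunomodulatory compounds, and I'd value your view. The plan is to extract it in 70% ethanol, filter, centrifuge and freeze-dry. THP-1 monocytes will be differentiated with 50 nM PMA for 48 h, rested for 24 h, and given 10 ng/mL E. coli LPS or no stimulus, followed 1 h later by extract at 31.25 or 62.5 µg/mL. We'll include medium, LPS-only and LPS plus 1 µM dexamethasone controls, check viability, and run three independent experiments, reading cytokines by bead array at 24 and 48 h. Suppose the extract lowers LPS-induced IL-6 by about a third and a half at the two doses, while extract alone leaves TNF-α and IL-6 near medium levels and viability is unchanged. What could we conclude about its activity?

Geopropolis contains soil and hive material, so bacterial endotoxin could accompany the extract and stimulate the macrophages itself. To distort this result, there would have to be enough to alter the response to 10 ng/mL LPS. The extract-only wells argue against that, since these cells respond to much smaller amounts of LPS, yet TNF-α and IL-6 remain near baseline. An inhibitor that only halves the IL-6 response is unlikely to conceal substantial contamination completely. Extra endotoxin would also tend to raise IL-6, and it could hardly induce prior tolerance when it arrives an hour after the stimulus.

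Cell loss could also lower IL-6, but explaining this reduction would require losing roughly a third to a half of the producing cells. Unchanged viability makes that unlikely. Binding of LPS by extract constituents is another possibility, although the one-hour head start allows receptor signalling to become established first. Neutralisation might trim continuing stimulation, but it is a less likely explanation for the whole effect.

The supported conclusion is that the extract reduces LPS-induced IL-6 output from THP-1 macrophages at non-cytotoxic concentrations, with greater inhibition at the higher dose and no appreciable TNF-α or IL-6 induction of its own. That justifies fractionation, using IL-6 suppression alongside viability to track activity, with about 50% inhibition at 62.5 µg/mL as the benchmark. The responsible compounds, their mechanism and any broader anti-inflammatory activity remain to be established.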